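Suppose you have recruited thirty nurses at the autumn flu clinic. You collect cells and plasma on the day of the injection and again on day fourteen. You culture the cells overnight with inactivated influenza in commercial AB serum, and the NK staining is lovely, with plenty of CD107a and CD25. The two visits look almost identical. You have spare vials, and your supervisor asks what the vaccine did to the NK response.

Answer "nothing," and you have mistaken a limit of your assay for biology. That serum came from adults who had met influenza, and their IgG supports both markers at both visits. Answer "no T cell help," and you have misread CD25, which relies here on IgG and type I interferon, with no detectable need for IL-2.

So thaw those vials and ask two questions. Did the cells change? Run some of your serum over protein G, and repeat the 18-hour culture in treated and untreated serum, staining for IFN-γ, which does need IL-2. Take antigen minus no antigen, then day fourteen minus day zero, in each serum. Plot cytomegalovirus-positive nurses separately, because they usually gain little.

Did the antibodies change? Give identical day-zero cells either the early or the late plasma from that nurse, add split antigen for six hours, and compare CD107a. Never combine vaccine types. After an injection you may see an increase, but labs get mixed results, including decreases. Find your own direction, and confirm that removing IgG cuts your original markers while leaving IFN-γ.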